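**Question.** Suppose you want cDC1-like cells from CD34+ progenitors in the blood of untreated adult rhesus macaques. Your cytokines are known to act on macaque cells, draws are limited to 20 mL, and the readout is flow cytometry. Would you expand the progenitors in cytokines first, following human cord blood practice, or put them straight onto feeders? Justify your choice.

**Model answer.** Cytokine cross-reactivity is the natural concern, but it is already established. The weaker assumption is that a step devised for progenitors from one source will suit those from another. When it doesn't, a stage meant to multiply scarce cells merely uses them up.

These cells come from adult blood without mobilization. Their human counterparts can fail to expand without feeders and do badly on OP9-only stroma. The same is only a suspicion in macaques, but a sparse harvest could be misread as an inability to form cDC1s.

I would plate directly, at 1,000 progenitors per well on 3,000 irradiated feeders, using bone marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1. With human cells this can produce about 100-fold expansion, some tenfold above OP9/OP9-hDLL1, and proportionally more cDC1-like cells, probably through better growth support. Even the human findings vary between laboratories. I would therefore pilot both feeder mixtures alongside a pre-expansion arm, and choose by cDC1-like cells recovered per starting progenitor.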